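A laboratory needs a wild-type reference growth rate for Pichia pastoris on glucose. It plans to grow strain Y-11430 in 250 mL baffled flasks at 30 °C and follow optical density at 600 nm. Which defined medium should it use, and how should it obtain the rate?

Treating a collection strain as normal can mislead when earlier breeding has left defects behind. X-33, although sold as wild type, carries a faulty His4 (C557G) and over 70 other mutations from GS115. It needs histidine in both preculture and culture to reach its maximum rate.

That problem requires descent from the mutagenized parent. Y-11430, also called CBS7435, is the ancestor from before mutagenesis, so ordinary minimal medium is right.

For both cultures, use 5 g/L glucose, 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 0.4 mg/L biotin and 100 mM potassium phosphate at pH 6.0. Sample replicate flasks hourly, and report the slope of ln(OD) against time during exponential growth.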